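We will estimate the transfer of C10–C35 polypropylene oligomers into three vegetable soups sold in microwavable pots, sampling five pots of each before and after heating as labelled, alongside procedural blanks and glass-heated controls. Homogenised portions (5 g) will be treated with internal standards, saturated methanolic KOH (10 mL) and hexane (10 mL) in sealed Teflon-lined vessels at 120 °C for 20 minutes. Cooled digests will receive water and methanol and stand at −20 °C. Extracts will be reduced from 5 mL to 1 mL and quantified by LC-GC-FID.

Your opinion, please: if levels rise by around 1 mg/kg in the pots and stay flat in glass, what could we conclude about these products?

You could conclude that heating these soups as labelled transfers around 1 mg/kg of C10–C35 oligomers from the pots into the food, provided the rise clearly exceeds the variation between pots. That is roughly 0.3 mg in a 300 g serving, on top of anything acquired during filling and storage. The flat glass controls show that heating the soup alone does not generate the signal, and the blanks cover laboratory contamination.

Could the preparation lose enough oligomer to make this a serious underestimate? The compounds would have to degrade, remain in the food or evaporate, and none is likely on that scale. These hydrocarbons have no bonds that KOH can hydrolyse. Saponification breaks down the fat that would retain them, and adding water favours their partition into hexane. The vessels are sealed while hot, and concentration stops at 1 mL, so evaporation should cost only a little of the lightest fraction. Internal standards added beforehand correct for general handling losses. The measured increase is therefore a sound estimate of migration during microwaving.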